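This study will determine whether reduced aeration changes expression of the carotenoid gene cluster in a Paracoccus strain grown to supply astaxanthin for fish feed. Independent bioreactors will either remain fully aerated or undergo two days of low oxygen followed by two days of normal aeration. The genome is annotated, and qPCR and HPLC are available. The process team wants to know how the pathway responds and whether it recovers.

Coverage is the priority. Assaying only the phytoene synthase gene would be cheaper, but members of one operon can move in opposite directions, or not at all, under a single stress. The evidence for this is narrow and does not establish its frequency, so we will test agreement directly.

1. We will list every cluster gene with its role and design an amplicon inside each. If forced to subsample, we will cover every role and transcription unit, include several synthesis genes, and limit our claims to those assayed.

2. Both groups will be sampled at the same hour daily, from baseline through recovery, because genes may respond on different days.

3. Each sampling will also provide astaxanthin per cell and cell counts for growth rate, our stress indicator. Comparisons will allow these to lag behind transcripts.

4. After verifying stable references and near-perfect efficiency, we will calculate ΔCq = target Cq − mean reference Cq, and log2 fold change = aerated ΔCq − low-oxygen ΔCq. Each gene will be plotted over time with confidence intervals. Genes will not be pooled, since opposing changes could cancel.

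5. A mixed model will relate ΔCq to gene, treatment, time and all interactions, with random effects for bioreactor and RNA sample. The gene-by-treatment and three-way terms will test divergence. Significance for one gene but not another will not count as disagreement.

6. Apparent divergence will be checked by testing whether treatment shifts the Cq difference between the genes concerned, which cancels reference error. Surprises will be retested with a second amplicon.

7. We will declare a pathway-wide response only if the genes agree. Otherwise we will report them individually, noting which track astaxanthin. A finding of no effect requires every interval to lie within a margin of meaningful change agreed beforehand.

Later monitoring may use one marker only if it has tracked the other genes in this strain under low oxygen.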